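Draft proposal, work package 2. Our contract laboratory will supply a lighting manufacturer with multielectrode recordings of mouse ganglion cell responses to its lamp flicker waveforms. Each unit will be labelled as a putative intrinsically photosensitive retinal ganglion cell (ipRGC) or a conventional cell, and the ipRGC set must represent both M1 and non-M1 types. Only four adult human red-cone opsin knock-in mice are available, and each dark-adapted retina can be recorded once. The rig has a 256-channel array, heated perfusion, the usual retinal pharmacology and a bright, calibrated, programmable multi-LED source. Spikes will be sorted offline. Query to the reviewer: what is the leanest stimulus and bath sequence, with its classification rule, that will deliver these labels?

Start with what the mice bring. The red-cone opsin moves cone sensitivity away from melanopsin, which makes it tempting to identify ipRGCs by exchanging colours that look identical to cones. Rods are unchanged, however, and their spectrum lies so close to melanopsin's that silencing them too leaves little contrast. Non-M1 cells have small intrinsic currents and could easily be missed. What if both colours were bright enough to saturate rods? Only the cones would need matching, leaving much more melanopsin contrast. Weak cells would also keep their synaptic excitation, on top of which a small current could change firing. Blocking synapses removes that help and may silence them even under bright blue. It does suit M1 cells, whose large currents might respond maximally to both colours.

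Whether these blind spots are large could only be learned by recording. Each test tends to miss most of what the other finds, although results differ among laboratories, and whether much longer steps under blockade would close the gap is uncertain.

Record flicker, dark-adapt, then interleave ten pairs of ten-second, cone-matched, rod-saturating steps differing in melanopsin excitation. Next apply 80 µM DNQX and 130 µM DL-AP4, verify that brisk responses disappear, and give ten bright ten-second, 460 nm steps. Accept as putative ipRGCs units that either fire more to the melanopsin-rich colour late but not at onset, or respond under blockade. Call the rest conventional, and check on the first retina how many units each test adds.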